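When one measurement covers parts that respond differently, a strong response in one can disappear.

Seedlings moved onto the inhibitor fluridone make more branches on the root they already had, and fewer on root grown afterwards. A count over the whole root can show no effect, although both zones have changed.

Similarly, a resistance gene can spare a virus-infected plant most of its yellowing while its leaves curl as badly as ever. An overall disease grade follows the curling and undersells the gene. Both responses are lost in the act of combining.

**Exercise**

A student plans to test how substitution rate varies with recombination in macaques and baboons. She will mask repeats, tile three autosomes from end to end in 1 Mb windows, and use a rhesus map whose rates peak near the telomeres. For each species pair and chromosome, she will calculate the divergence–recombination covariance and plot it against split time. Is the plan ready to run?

**Solution**

Each covariance merges regions that may behave differently, and a merged figure follows whichever contributes most. The ends and interior correspond to the two root zones. Because the ends have extreme recombination rates, they could also dominate as curling does. If they diverge faster, she might report a positive relationship that is false for much of the chromosome.

The plan therefore needs an addition. In great apes, removing the ends can reverse the result, leaving a negative covariance that declines with split time. This suggests that purifying selection slows substitution in the more highly recombining interior windows. Other laboratories' findings are mixed, so in monkeys it is a suspicion to test.

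Unlike a root marked at transfer, a chromosome has no known boundary between zones. She should plot divergence along it, look for ends that rise with deeper splits, and analyse the middle half alongside the whole. She should then vary the cutoff around the upturn, accepting the interior sign only if it holds.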